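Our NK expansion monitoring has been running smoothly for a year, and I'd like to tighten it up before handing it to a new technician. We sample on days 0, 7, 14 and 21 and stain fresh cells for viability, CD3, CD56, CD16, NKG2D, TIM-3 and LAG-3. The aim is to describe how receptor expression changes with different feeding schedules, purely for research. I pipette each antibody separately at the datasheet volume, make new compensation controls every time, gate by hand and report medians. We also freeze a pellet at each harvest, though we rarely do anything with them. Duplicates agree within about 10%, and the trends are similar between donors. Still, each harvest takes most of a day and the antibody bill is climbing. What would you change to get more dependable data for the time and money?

Your assay sounds solid, so I'd start by titrating the antibodies on activated cells, since many work at half or a quarter of the datasheet volume. Then make one master mix per harvest.

Reuse compensation with fixed settings and daily QC beads, refreshing it monthly and after servicing or new tandem lots. Give the technician a gating template, with fluorescence-minus-one controls for TIM-3 and LAG-3, and report percent positive alongside medians, labelled as surface expression. A frozen reference batch of expanded cells will reveal staining drift.

Keep the pellets, and freeze supernatant at each harvest. CD16, TIM-3 and LAG-3 are all shed, so it could help explain a drop in staining. Cultured CD8 T cells can also hold TIM-3 inside. NK cells may differ, but blot a few pellets before interpreting a surface drop as less total protein.

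Before handover, run both methods side by side twice, aiming for your existing 10% agreement.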